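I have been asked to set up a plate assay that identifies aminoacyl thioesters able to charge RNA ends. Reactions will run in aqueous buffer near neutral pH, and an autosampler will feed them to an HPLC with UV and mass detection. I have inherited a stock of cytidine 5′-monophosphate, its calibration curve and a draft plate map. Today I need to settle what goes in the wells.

Changing the detector does not change the chemistry, so I should question that stock first. A 5′-phosphate monoester strongly suppresses diol acylation, probably by making the hydroxyls less acidic. RNA's singly charged diester behaves more like a bare nucleoside. With CMP, I could get clean chromatograms and still miss good donors.

I will use cytidine, leaving its barely reactive 5′-hydroxyl unprotected. Each well gets 20 mM nucleoside and 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, for at least a day at room temperature. My yield will be the 2′-, 3′- and bis-esters divided by all cytidine species. Those esters are fragile, so I will keep samples cold and mildly acidic and verify the peak areas against H1′ NMR integrals.

Deoxycytidine and dideoxycytidine wells should stay nearly blank. Since other groups' results are mixed, I will also use the inherited CMP in matched wells to see whether the suppression holds here. Any hit must then work on a labelled RNA duplex before I report it.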